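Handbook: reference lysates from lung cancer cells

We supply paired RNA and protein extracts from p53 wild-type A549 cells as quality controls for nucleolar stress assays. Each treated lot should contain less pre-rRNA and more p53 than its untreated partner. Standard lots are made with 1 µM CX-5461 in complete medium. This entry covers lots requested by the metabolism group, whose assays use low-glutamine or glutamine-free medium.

Qualify the drug concentration in the requested medium before making a lot. The standard recipe can yield extracts resembling vehicle controls, because glutamine-deprived cells may retain their pre-rRNA at 1 µM. Their p53 stays low even while uL5 and uL18 are being translated. Suppression can occur at 0.4 mM glutamine too.

1. Condition parallel plates for 16 hours in the requested medium and in medium with 4 mM glutamine. The fed plates will verify the drug stock.

2. Apply vehicle, 1, 2.5, 5 and 10 µM for eight hours. This is the essential step. About 10 µM can recover both responses and is the best single starting dose, but that guidance comes from colorectal cells and needs testing in A549.

3. Harvest without refeeding, which would alter the nutrient state. Measure p53 by blot and pre-rRNA by 5′ external transcribed spacer RT-qPCR. Use each medium's vehicle as its baseline, since nutrition can shift resting levels. Accept the lowest concentration that passes both criteria.

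4. Troubleshoot using both measurements. When neither moves, inadequate dosing is the first suspect. When only pre-rRNA falls, examine later signalling. An MDM2 inhibitor control confirms that p53 is capable of rising.

5. Label nascent RNA to verify transcriptional inhibition, because slower turnover can conceal reduced synthesis. For turnover, collect samples during one hour in 20 µM actinomycin D. Plot the natural logarithm of abundance against time, and divide ln(2) by the magnitude of the slope to obtain the half-life.

6. Record γH2AX, the effect of uL5/uL18 knockdown, and the response to separately titrated BMH-21. These help distinguish nucleolar stress from the action of CX-5461 on topoisomerase II.

Requalify whenever the line or inhibitor changes, or dialysed serum is introduced, because no fixed dose multiplier is established.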